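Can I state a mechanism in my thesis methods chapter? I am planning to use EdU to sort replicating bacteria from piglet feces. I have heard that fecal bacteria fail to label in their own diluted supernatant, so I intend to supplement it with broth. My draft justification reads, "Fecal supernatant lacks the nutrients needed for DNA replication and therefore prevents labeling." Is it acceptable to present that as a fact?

Your samples come from piglets, whereas the effect you describe is established for feces from healthy C57BL/6 mice. There, supernatant alone gives essentially no labeling, and mixing it 1:1 with reduced BHI gives nearly as much as pure broth. Even in mice, your reason is only a possibility. The supernatant may be unable to support replication, or it may contain inhibitors or competing thymidine. Adding broth both supplies nutrients and dilutes the supernatant, so its success does not identify the cause.

You can choose a medium without knowing why it works, but you need to check it in your material:

1. Working anaerobically until fixation, disperse fresh feces 1:10 in PBS reduced with 1 mg/mL L-cysteine.
2. Clear debris at 700 × g for one minute, and pellet cells at 6,000 × g for three minutes, keeping the supernatant.
3. Prepare a 1:1 mixture of supernatant and autoclaved, reduced BHI with hemin. Also prepare other ratios and pure broth.
4. Wash and resuspend the cells in reduced PBS, dilute them 1:10 into each medium, and incubate for three hours at 37°C with and without 20 µM EdU.
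5. Fix in 40% ethanol, click with 5 µM far-red azide, wash, and counterstain with SYBR Green.
6. Subtract clicked no-EdU background from positive events and divide by all DNA-stained cells. Keep the 1:1 mixture if it performs about as well as broth.
7. Estimate sorting time as target cells ÷ (labeled fraction × event rate × recovery).
8. Sort, and sequence positives, starting and whole incubated communities, and sheath fluid. Assess enrichment against the incubated community, bearing in mind that unlabeled taxa can still be replicating.

Remove the causal claim and write, "Because mouse fecal bacteria show essentially no EdU labeling in diluted supernatant alone, supernatant mixed with BHI will be evaluated against pure broth for piglet samples."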